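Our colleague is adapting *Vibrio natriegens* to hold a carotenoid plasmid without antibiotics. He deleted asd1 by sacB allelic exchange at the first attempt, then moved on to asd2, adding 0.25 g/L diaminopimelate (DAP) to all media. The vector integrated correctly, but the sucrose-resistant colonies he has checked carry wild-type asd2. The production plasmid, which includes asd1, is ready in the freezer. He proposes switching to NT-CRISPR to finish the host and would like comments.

The most useful change is to take that plasmid out of the freezer and introduce it now, before deleting asd2.

His schedule assumes that a cell with no Asd can live on supplied DAP, as *E. coli* does. *V. natriegens* apparently cannot, possibly because it imports too little to build its wall. Cells that resolve to the deletion would then die, leaving just the wild-type revertants he sees. NT-CRISPR would create the same doomed genotype, and extra nutrients are unlikely to save it. The first deletion was easy because asd2 still kept DAP synthesis going.

We recommend this sequence.

1. Confirm that asd2 is the only remaining source of Asd activity.
2. Check that the plasmid expresses asd1 constitutively and contains neither asd2 homology arm. Its origin and temporary marker must be compatible with the editing vector. The asd1 gene is a good choice because it supports growth by itself.
3. Transform the single mutant with this plasmid, and separately with an empty vector.
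4. Repeat the exchange in the complemented strain on standard salt-supplemented medium without DAP. Select for both constructs during integration, then for the production plasmid alone during sucrose counterselection.
5. Take the empty-vector strain through the same steps with DAP. Deletions appearing only in the complemented strain would point to the supplement as the failure.
6. Genotype with primers outside the arms, sequence the products and verify that no chromosomal asd survives. Patching for DAP dependence would miss every correct clone.
7. Confirm loss of the editing vector, stop antibiotics and track plasmid retention for as many generations as the fermentation requires.

The import explanation is an inference from unsuccessful constructions in one background, and the fix is standard essential-gene practice rather than something proven for this case. He should therefore keep the control in step 5.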